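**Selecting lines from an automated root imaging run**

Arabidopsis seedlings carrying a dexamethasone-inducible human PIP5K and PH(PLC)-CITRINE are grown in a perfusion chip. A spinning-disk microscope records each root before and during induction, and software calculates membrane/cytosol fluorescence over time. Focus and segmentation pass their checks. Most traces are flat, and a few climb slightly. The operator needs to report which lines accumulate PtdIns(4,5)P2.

Reporting flat traces as failures could eliminate strong lines. In roots, this sensor can remain cytosolic while the lipid rises enormously, and better optics cannot correct that.

**Remedy:** Assay induced and mock seedlings from every line and the parent by ³²P labeling with thin-layer chromatography, or by phosphoinositide mass spectrometry. Retain lines whose PtdInsP2 fraction and PtdInsP2/PtdInsP ratio reproducibly increase beyond the parent's response, provided their mock levels match the parent's. Use the chip to watch the PtdIns4P sensor PH(FAPP1) leave the plasma membrane, as supporting evidence only.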